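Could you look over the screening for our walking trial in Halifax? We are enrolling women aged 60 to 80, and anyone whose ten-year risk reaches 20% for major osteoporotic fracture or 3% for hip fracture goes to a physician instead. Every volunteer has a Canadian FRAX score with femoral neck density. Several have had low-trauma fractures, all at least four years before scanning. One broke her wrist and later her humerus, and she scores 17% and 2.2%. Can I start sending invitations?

Screening normally uses FRAX as printed, but its yes/no fracture input ignores number and site, so it understates some volunteers' risk. Adjust before inviting anyone.

After two or more old low-trauma fractures, excluding skull, neck, hands, ankles and feet, multiply major fracture probability by 1.3 and hip probability by 1.7. After a single clinical vertebral fracture, multiply only major fracture probability by 1.3. Leave other single fractures, including hip, unchanged.

Your volunteer reaches 22.1% and 3.7%, so refer her. These factors lack external validation, so record the original scores too.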